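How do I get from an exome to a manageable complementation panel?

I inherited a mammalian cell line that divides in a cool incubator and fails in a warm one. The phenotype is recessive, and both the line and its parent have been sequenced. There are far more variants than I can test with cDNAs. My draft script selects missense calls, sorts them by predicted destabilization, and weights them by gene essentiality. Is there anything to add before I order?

The biggest improvement is to undo two of your filters. Your script looks for an essential protein that breaks when warmed. However, cells can also lose a protein completely and suffer only when warmth makes it necessary. Selecting missense calls deletes the truncating alleles of such a gene. Weighting by essentiality, normally measured at 37 °C, then buries its missense alleles. Even two extra degrees can change what a cell needs.

Use the phenotype to narrow things down instead.

1. Image DNA, tubulin and actin after roughly 24 hours in each incubator, and identify what goes wrong.
2. Subtract parental variants and keep homozygous or hemizygous calls. Allow missense, in-frame indel, nonsense, frameshift and canonical splice variants throughout each gene.
3. Sort by involvement in the affected process or a related one. Be generous, since mutations in one gene can look different between lines. Trust annotation less if the cells merely stop growing.
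4. Make two shortlists. One holds conserved missense changes in essential genes. The other holds truncations and damaging missense changes, with essentiality ignored. Take strong phenotype matches from both, then split any spare places.
5. Give priority to genes also hit in independent mutants. Do not reject a candidate because it has relatives in the genome, or because its missense protein looks normal in routine assays.
6. Require recovery of growth and morphology with wild-type cDNA and no recovery with mutant cDNA. Check whether the line makes the protein when cool.
7. Make a knockout in the parent, keeping the cells cool during cloning. Test it at the permissive temperature, 37 °C and the restrictive temperature. If it fails when warm and adding the gene back fixes it, the requirement is itself conditional.

There is too little evidence to say how common this is, and many classical mutants really do have heat-labile proteins, so use both shortlists.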